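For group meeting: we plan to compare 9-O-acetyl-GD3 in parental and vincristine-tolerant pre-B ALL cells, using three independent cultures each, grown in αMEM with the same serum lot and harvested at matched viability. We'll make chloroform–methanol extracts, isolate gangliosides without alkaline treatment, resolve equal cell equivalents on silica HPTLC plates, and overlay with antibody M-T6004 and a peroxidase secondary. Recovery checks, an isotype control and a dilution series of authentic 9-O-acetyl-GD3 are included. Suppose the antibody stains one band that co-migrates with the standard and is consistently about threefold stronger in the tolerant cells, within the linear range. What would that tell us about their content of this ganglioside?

We should start with whether the workup could manufacture a difference. The acetyl ester is easily lost in base, but we have left out the alkaline treatment, and our recovery checks would expose unequal losses. An acetyl group at position 7 can migrate to position 9 during handling, so some of the band may have begun as that isomer. Both sets of extracts get identical handling, though, and the same migration occurs naturally, so we have no particular reason to expect it to create a threefold gap.

Could the antibody be seeing something else? It recognises an O-acetylated disialosyl group, which other gangliosides and glycoproteins can carry. That would matter if we were staining whole cells. Here the extraction leaves proteins behind, the plate separates longer gangliosides, and we have a single band running with authentic standard. The isotype control covers nonspecific sticking of antibody or secondary, while the dilution series rules out distortion by the peroxidase reaction.

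Serum supplies gangliosides as well as nutrients, and cells can incorporate them. With the same medium and serum lot, however, both populations have the same supply. Even if tolerant cells took up more, that would still be ganglioside they contain. Matching viability likewise makes unequal contributions from dying cells an unlikely explanation.

Vincristine can also enlarge cells by stalling mitosis, and larger cells bring more membrane per cell equivalent. But tripling surface area would take roughly five times the volume for cells of similar shape, a conspicuous change that is implausible in viable, growing tolerant cultures. A modest size difference would leave the amount per cell correctly measured, and that is the quantity we asked about.

With agreement across three independent cultures each, we can be quite sure of the straightforward reading: tolerant cells contain about three times as much 9-O-acetyl-GD3 per cell as parental cells. How they accumulate it and whether it contributes to tolerance are separate questions, and this conclusion needs no further experiment.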